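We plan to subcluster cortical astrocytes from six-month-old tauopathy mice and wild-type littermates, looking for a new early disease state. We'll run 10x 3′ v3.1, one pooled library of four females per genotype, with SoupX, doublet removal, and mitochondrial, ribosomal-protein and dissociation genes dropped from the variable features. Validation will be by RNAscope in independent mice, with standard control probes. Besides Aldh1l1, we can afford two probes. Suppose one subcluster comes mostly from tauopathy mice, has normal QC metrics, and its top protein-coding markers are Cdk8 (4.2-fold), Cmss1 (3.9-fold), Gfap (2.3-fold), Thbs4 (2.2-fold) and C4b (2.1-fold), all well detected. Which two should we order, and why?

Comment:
Ranking by fold change would give us Cdk8 and Cmss1, but they make an odd pair for astrocyte biology. In mouse data, both loci can collect reads from ribosomal RNA-like sequence, particularly when introns are counted. Their joint rise therefore suggests a difference in rRNA carryover. With one library per genotype, any such preparation difference would look like a disease effect, and probes against the mature transcripts would probably fail to reproduce it.

Would our cleanup have caught that? Dropping ribosomal-protein genes does nothing to rRNA reads assigned to other genes, and ordinary QC can look normal. SoupX subtracts an estimated ambient contribution, so it can leave signal that varies from cell to cell. Pooling four mice does not replicate the library preparation either. We should not spend probes on those two, although the remaining markers could still reflect a real population.

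Gfap would probably validate, but it labels familiar reactive astrocytes as well as normal ones at the pial surface and in white matter, so it would tell us little about a new state. C4b also belongs to known ageing and disease responses, but gives us a more useful link to inflammation. Oligodendrocytes can express it too, which our Aldh1l1 channel should sort out.

Thbs4 is the more distinctive candidate. It could mark an unusual cortical response, but it is also expressed by astrocytes around the subventricular zone and adjoining white matter. A slightly deeper dissection in one pool could therefore produce this enrichment. That risk makes the probe informative, because sections will show whether the cells actually lie in cortical grey matter and are commoner in tauopathy mice.

We will order Thbs4 and C4b, provided the subcluster survives a quick reclustering without Cdk8, Cmss1 and rRNA-associated companions such as Gm42418 and Lars2. We will score double-positive astrocytes per mouse in anatomically matched cortex. We are quite confident that the top two markers are technical, while the novelty of the state remains open.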